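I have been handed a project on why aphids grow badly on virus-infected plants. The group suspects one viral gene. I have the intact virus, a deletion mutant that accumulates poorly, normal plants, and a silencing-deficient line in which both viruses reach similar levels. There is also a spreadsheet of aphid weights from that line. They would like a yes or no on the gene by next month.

What could those weights tell me? A deterred aphid and a poisoned aphid can weigh the same, and the mutation that evens out titers might also switch the cause. Similar growth would neither acquit the gene nor show that this line represents normal infection.

I need mock, intact and deletion treatments on both genotypes, with titers checked. I will record phloem ingestion electrically for 12 hours in adults, and move weighed nymphs to healthy wild-type plants to see whether their growth rate returns to that of transferred mocks from the same genotype. Less feeding followed by recovery points to deterrence. Normal or extra feeding without recovery points to toxicity. Anything else stays undecided.

My benchmark is intact virus in normal plants. If the deletion mutant matches its mechanism once titer is restored, the gene is not a required trigger, although it may support accumulation. If intact virus does something different only in the deficient line, I will report a latent activity. Weights would suffice if the group only cared about net performance.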